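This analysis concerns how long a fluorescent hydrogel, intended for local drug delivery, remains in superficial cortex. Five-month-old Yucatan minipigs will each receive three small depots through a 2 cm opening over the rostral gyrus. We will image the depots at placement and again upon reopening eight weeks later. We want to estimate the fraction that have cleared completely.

Depots will be placed in a front-to-back row on the midline side of the opening, avoiding the sagittal sinus and its veins. That side stays visible as the skull remodels, whereas lateral cortex becomes covered, making an intact depot appear cleared. For any missing depot, we will follow vessels photographed at placement, remove the overlying lateral bone and reimage. Only exposed sites can be scored as cleared. Because the shift is known only qualitatively, we will check it by measuring each depot's distance from the rim at both operations.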